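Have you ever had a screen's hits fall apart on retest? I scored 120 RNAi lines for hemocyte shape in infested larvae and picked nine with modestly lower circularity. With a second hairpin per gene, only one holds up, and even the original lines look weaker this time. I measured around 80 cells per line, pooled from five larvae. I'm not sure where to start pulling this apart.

This is very common in screens, and most of your nine were probably chance extremes. Picking the lowest of 120 noisy measurements selects lines that had an unusual day, so they drift back toward normal on retest. The original hairpins weakening is the main clue, since off-target effects or poor second hairpins wouldn't explain that. Pooling adds to the problem, because 80 cells from one pool are only one biological replicate, and a single odd larva can shift the mean.

Start with the data you have. Plot every line and control by experimental day, and see whether the hits cluster in particular batches or fall within the spread of the control replicates. If they cluster, normalize to same-day controls and rerank. Then reopen the images and check the mix of cells. Lamellocytes and plasmatocytes differ in shape, so variable parasitization can shift circularity without changing either cell type. Analyze them separately, and check that touching cells weren't segmented as one.

Next, retest the nine with both hairpins, scoring blind. I'd use eight to ten individually bled larvae per genotype in each of three independent crosses, with about 30 to 50 cells of each type per larva. Confirm parasitization by finding the wasp egg or larva, and keep temperature, time after infestation and spreading time fixed. Treat the larva as the unit, with day as a block. Include a control hairpin from the same library and a positive control such as SCAR RNAi for plasmatocytes. Lamellocytes look normal without SCAR, so use frl, Rac2 or Cdc42 RNAi for them. If a positive control is weak too, check the driver stock and incubator before judging any hit. If only the lamellocyte control is weak, try Tep4-Gal4 for those cells, since it is active in both progenitors and lamellocytes, whereas Hml-Gal4 shuts off as they differentiate.

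Drop genes for which neither hairpin repeats. Where only the original repeats, measure knockdown or try a third reagent to distinguish an off-target effect from an ineffective second hairpin. Put most of your effort into the survivor, confirming it with a mutant or an RNAi-resistant rescue. One solid gene from 120 lines is a respectable yield.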